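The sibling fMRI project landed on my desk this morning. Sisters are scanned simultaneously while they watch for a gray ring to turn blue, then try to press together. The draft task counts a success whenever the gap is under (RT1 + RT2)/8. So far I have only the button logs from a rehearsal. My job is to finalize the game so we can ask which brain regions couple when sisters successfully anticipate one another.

Fast reactions cluster tightly, so sisters could succeed under this rule while ignoring each other. I will therefore taper the allowance for quick presses, using A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise, with RT in seconds. Success will require |RT1 − RT2| < (A1 + A2)/8. My briefing will warn that speed makes the task harder, without disclosing the equation or breakpoint. Racing can still win, and findings elsewhere are mixed, so I will check before scanning that pairs told to coordinate outscore pairs told to rush.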